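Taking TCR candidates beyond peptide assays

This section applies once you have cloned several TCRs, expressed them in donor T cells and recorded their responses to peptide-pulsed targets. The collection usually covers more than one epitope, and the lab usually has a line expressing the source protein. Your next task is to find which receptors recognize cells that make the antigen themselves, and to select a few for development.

1. Begin with at least two unrelated cell backgrounds, and include a high-antigen target. Each needs the restricting HLA and full-length antigen containing your epitopes. Relying on one convenient line can cost you every receptor against an epitope it displays poorly.
2. Pair each background with an antigen-negative version, so that you can eliminate nonspecific receptors.
3. Dilute TCR-positive effectors from 1:1 to 1:50. Record both IFN-γ and viability, because they can disagree.
4. Accept nonrecognition only where another TCR against that same epitope responds specifically. Pulsed peptide and controls against other epitopes cannot establish its natural presentation.
5. If an epitope's receptors all fail, increase antigen and switch background, since either may be limiting. HBV S172 receptors, for instance, can overlook HepG2.2.15 while recognizing S-transfected HeLa-A2. How widely this applies is uncertain, so vary each factor separately in your own system.
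6. Rank within epitopes, adding purified, transduced CD4 cells, because CD8 peptide curves can look alike.
7. Finish on infected or otherwise disease-relevant cells, as transfectants prove only that processing is possible.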